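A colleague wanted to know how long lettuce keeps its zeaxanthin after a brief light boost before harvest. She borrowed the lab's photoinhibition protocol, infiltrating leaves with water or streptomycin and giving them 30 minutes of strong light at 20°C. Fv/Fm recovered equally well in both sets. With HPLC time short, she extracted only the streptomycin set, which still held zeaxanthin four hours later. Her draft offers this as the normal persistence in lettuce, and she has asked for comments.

The draft needs pigment data from the water set before it can describe normal lettuce. Streptomycin can slow the conversion of zeaxanthin back to violaxanthin even after stress so mild that Fv/Fm matches the controls. Her estimate of persistence may therefore be too long.

Nor can she rely on zeaxanthin epoxidase being encoded in the nucleus. The slowing appears indirect, and may reflect interrupted photosystem II repair regardless of how much damage fluorescence shows. I recommend the following repeat.

1. Give dark-adapted leaves a one-hour infiltration with either water or 3 mM streptomycin, and apply the same light boost.
2. Move them to 10–20 µmol photons m⁻² s⁻¹, because the enzyme is not fully active in darkness.
3. Collect both sets before the boost, at its end, and over four hours of recovery. Darken each sample for five minutes, read Fv/Fm, and freeze it for HPLC.
4. Express zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V) as the de-epoxidation state, 100 × (Z + 0.5A)/(V + A + Z). Comparable peaks with a lagging decline indicate reduced epoxidation. Set replication from pilot scatter to distinguish about ten percentage points.
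5. Confirm uptake in spare leaves. After eight hours at 2,000 µmol photons m⁻² s⁻¹ and 4°C, the drug should prevent Fv/Fm recovery over 16 hours.
6. If she wants to explain a difference, add streptomycin to thylakoids from preilluminated leaves and follow epoxidation to test direct inhibition. Before claiming degradation, blot total extracts for the epoxidase and D1, with PsbS and the large Rubisco subunit as controls. Membranes alone would miss stromal enzyme.

The evidence for this effect is slim, the repair link is a hypothesis, and lettuce may respond differently. Her two pigment curves will show whether it matters here. Either way, the persistence she reports should come from the water leaves.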